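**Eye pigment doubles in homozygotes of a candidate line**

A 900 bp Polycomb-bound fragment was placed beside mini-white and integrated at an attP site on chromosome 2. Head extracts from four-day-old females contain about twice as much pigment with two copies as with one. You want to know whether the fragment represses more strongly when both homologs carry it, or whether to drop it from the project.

**Likely issue:** A doubling does not rule out pairing-sensitive silencing (PSS). Depending on the landing site, mini-white alone can give far more than twice the pigment in homozygotes. Your fragment may be holding back a much larger rise.

**Fix:** Integrate the identical reporter without the fragment at the same site. Measure heterozygotes and homozygotes of both lines, matched for age and sex, using 30 to 50 heads per extraction. Then calculate:

PSS score = (test heterozygote / test homozygote) / (control heterozygote / control homozygote)

Carry through uncertainty from all four values, and report them with the score. A score clearly above 1 indicates PSS. Your line would score 1 if the control doubled, but 3 if it rose sixfold. Evidence on the size of this rise is limited, so measure it yourself.

**If you have no control:** Report the pigment values and leave PSS undetermined.

**If the score is near 1:** Try other sites, each with its own control, before dropping the fragment. Even established elements can show no PSS at some sites.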